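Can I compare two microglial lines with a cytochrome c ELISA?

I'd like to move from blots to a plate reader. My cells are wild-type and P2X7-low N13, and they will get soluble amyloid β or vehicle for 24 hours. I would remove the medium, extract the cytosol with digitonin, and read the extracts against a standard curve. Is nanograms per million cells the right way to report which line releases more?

Your ELISA value arises from two processes: cytochrome c enters the cytosol from mitochondria, and some of it is gone again before you extract. The plate reads the remainder. With this treatment, wild-type N13 mitochondria lose about a third more than the variant's, but the wild-type cytosol ends up with slightly less. A standard curve cannot recover protein absent from the sample.

So lyse and assay the mitochondria-containing residue too. Normalise to VDAC measured in the same material, provided treatment doesn't shift it, and try 100 × (1 − treated/untreated) for each line. Bear in mind that degradation or reduced synthesis could add to that loss.

As for why, much more cytochrome c pellets from wild-type medium, which makes export in shed microvesicles the leading explanation. Whether export covers the whole gap, and whether P2X7 controls it, are unsettled. More heavily injured cells could leak protein and shed mitochondrial fragments that pellet at the same speed.

You don't need to resolve that first, because either route undermines the cytosolic comparison. Use your ELISA, and report mitochondrial loss.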